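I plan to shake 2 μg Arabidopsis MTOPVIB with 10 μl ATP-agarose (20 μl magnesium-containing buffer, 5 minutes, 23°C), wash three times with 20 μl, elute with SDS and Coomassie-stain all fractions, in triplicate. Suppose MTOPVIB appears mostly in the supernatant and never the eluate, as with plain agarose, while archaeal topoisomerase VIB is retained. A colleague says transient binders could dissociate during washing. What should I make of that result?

My first question is where a transient binder would end up. Washing can certainly strip a protein with a fast off-rate, so an empty eluate alone would be weak evidence. But the supernatant is collected before any washing, and it reflects the binding equilibrium. A protein that bound and then let go would be depleted from that fraction and turn up in the washes, all of which are on the gel.

How weak would binding have to be to escape notice? Two micrograms of MTOPVIB is roughly 35 pmol. Typical ATP-agarose carries roughly 1–5 mM ligand, so 10 μl supplies 10–50 nmol, or around 0.3–1.7 mM across the mixture. Even if only a tenth were accessible, a dissociation constant in the tens of micromolar would put about half or more of the protein on the beads, however quickly it exchanged. Five minutes should be ample for a rapidly exchanging interaction. Some protein will enter the first wash simply from liquid trapped in the bed, but plain agarose shows how much. Matching patterns leave room mainly for very weak binding, roughly in the high micromolar to millimolar range.

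I also wonder whether the ATP linkage obstructs binding, or whether the preparation is misfolded. Retention of the archaeal homologue shows that the resin and buffer suit this type of site, making obstruction less likely. It can't vouch for MTOPVIB's folding, although nothing here suggests a problem.

I would read the result as showing that isolated MTOPVIB has no appreciable ATP binding under conditions in which topoisomerase VIB binds. Loss during washing doesn't explain protein that stayed in the supernatant. I would show your colleague the supernatant and wash lanes beside those from plain agarose, and keep the claim to the isolated protein, since its partners were absent.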